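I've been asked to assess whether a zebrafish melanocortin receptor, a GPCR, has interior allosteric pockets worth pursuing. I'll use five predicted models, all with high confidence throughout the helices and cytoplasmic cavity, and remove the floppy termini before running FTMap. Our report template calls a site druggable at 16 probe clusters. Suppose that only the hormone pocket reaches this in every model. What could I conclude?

The first objection would be badly predicted regions, but confidence is high in the parts I'm mapping.

I'm less comfortable that a negative verdict would rest on a single borrowed minimum. When a minimum reflects the familiar positives, smaller real ones are recorded as absent. Surveys of mobile DNA do this by insisting that any neighbouring sequence an element carries be a certain length, which erases the very short pieces that do travel.

Here cluster count stands in for length. I could be writing off a useful receptor, and could properly conclude only that its other pockets score below 16.

That number was established in soluble proteins and doesn't transfer to GPCR allosteric sites, where potent ligands bind at 7 to 13 clusters. The orthosteric pocket probably takes part of their share of probes. The evidence comes mostly from modulator-bound crystal structures, so for predicted models it's a suspicion. I'll rerank each model with adjacent hot spots added together, and keep any pocket in the top three of FTMap or FTSite. Then I'll treat predicted models of receptors with known modulators identically. If their sites come back, I'll report my shortlist as candidates. If they don't, I'll report the question as unresolved.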